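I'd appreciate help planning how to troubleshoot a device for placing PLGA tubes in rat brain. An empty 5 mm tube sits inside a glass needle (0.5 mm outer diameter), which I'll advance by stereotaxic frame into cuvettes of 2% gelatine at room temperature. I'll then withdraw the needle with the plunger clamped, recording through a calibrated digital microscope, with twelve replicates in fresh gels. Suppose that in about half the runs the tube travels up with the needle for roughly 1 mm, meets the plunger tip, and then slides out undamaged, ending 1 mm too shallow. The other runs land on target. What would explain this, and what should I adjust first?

The sequence of movements seems the best clue to me. The tube rises with the needle, stops when it meets the plunger, and then comes out intact. While sheathed, it touches glass along its length and gel only at its tip, so even slight wall friction will carry it upwards until something stops it. A 1 mm rise before contact implies a 1 mm gap behind it, which matches the depth error.

Could the clamp be slipping, or the tube be sticking too tightly? A slipping plunger would move on the video, while serious binding should cause buckling, damage or continued dragging after contact. A clean release against a stationary plunger argues against both. Variable seating during loading would readily explain why only half the runs fail.

I also wonder whether the gel is misleading, since 2% gelatine at room temperature is soft and will not grip or resist exactly as brain does. To remove this error, though, tissue would have to hold an almost fully sheathed tube against the glass friction from the very start of withdrawal. With so little contact, that is unlikely. The gel could affect dimpling and final accuracy in tissue, but it does not explain away a gap inside the needle.

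So I would attribute the shallow placements to inconsistent clearance between plunger and tube, and adjust the plunger seating first. Under the microscope, advance it until it just touches the tube's rear end, with the front end flush with the needle tip, then lock it so that needle and plunger descend together. Confirm contact again at depth, and hold the plunger fixed to the frame during withdrawal. I would expect the 1 mm rise to disappear on repeating the runs, without changing the gel or adding a depth offset, which would make the good runs too deep.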